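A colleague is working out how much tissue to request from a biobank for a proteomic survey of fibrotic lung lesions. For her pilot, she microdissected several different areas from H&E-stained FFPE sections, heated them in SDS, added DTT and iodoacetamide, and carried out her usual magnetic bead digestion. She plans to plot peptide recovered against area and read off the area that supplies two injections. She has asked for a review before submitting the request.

The calculation is sensible, but this pilot could overstate the tissue requirement by as much as fivefold. When H&E lysate is reduced and alkylated before clean-up, up to about 80% of the peptide yield can disappear. Eosin may react with iodoacetamide and hamper digestion, though this has not been established. Good identification counts would offer no reassurance, since injecting equal peptide masses conceals the shortfall.

She should repeat the pilot with the SP3 protein washes ahead of both reagents, which should return the yield to about the unstained level.

Extraction and de-crosslinking should use only 2% SDS in 300 mM Tris, pH 8. Each cleared sample then receives 200 µg of beads and 2.5 volumes of acetonitrile, with 10 minutes of shaking. She should discard the supernatant on a magnet and wash with 70% ethanol twice and acetonitrile once.

The washed beads go into 80 µL of 50 mM ammonium bicarbonate. Only then does she add DTT to 10 mM for 45 minutes at 50 °C and, after cooling, iodoacetamide to 20 mM for 45 minutes at 22 °C away from light. Trypsin follows at 1:50 overnight at 37 °C, with a second equal portion for four hours. To clear lingering SDS, she adds formic acid to 1% and then acetonitrile to 95%, binds for 10 minutes, rinses with acetonitrile and elutes with 2% DMSO.

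Because the effect is documented only in brain, her repeat should cover both orders on matched stained and unstained lung from several donors. Fluorometric yields per area should nearly agree when washing comes first. She should also inspect missed cleavages and confirm that donor, rather than stain, drives clustering.

The area to request is the peptide mass needed divided by the new yield per area, plus a margin for variation between donors.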